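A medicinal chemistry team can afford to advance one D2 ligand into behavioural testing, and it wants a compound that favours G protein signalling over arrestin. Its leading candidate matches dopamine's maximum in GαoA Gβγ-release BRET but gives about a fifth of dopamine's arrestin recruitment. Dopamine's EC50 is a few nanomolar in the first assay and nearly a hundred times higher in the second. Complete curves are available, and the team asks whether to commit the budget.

**1. Do the two maxima justify the expense?**

They do not. Dopamine's potency shift indicates strong amplification at GαoA, where spare receptors let even very weak agonists reach 95-100%. An unbiased weak agonist could produce exactly this pair of maxima.

**2. Which calculation should guide the decision?**

Using matched read times and controlled GRK2 levels, fit each pathway globally:

Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]

Here A is concentration, τ is efficacy and KA is the functional dissociation constant. Share the system maximum Em and slope n across agonists. Subtract dopamine's log(τ/KA) from the candidate's within each pathway. G protein bias is supported only if this difference is significantly larger at GαoA than at arrestin.

**3. What should be checked before paying?**

The team should measure the less amplified Gαi1 response to judge efficacy and see whether any bias persists. Labs differ in how much GαoA saturation they find, so it should also run aripiprazole. If that weak agonist matches dopamine, the GαoA plateaus cannot rank efficacy.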